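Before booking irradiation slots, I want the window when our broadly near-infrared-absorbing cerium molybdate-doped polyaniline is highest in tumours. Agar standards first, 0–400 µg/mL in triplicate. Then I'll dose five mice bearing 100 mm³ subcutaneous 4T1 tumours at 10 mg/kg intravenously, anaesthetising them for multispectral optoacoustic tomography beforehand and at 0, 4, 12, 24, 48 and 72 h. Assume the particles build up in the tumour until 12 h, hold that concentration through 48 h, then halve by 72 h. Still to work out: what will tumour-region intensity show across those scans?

Optoacoustic intensity depends on absorption and on the light reaching the tissue, so could it misplace the peak? That would take a large change between scans in light delivery, blood background or absorption per particle. These tumours are only about 6 mm across and lie just under the skin, so attenuation should be modest and fairly constant. Each mouse supplies its own pre-injection baseline, and consistent positioning and anaesthesia should keep haemoglobin variation small. Agar won't give exact tissue concentrations, but a steady scaling error cannot move the maximum. Mean intensity should therefore follow particle concentration well enough for scheduling.

I expect endogenous signal before dosing, perhaps a small rise from circulating particles at 0 h, a clear increase at 4 h, and a maximum at 12 h. The 24 and 48 h scans should stay at about that level, with small differences being noise. By 72 h, the signal above baseline should have roughly halved. The irradiation window is 12–48 h, so I'll book for around 24 h.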